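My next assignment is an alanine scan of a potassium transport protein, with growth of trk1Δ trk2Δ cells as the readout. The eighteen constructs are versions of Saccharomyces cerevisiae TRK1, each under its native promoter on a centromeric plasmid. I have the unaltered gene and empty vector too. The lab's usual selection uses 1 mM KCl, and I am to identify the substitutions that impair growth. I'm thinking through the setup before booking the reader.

Is 1 mM too harsh? It would be if the parent protein were poor at uptake. Full-length hERG, for instance, lowers the potassium requirement so little that working and dead versions both stall there. It calls for potassium just beneath the empty vector's growth threshold, roughly 5–10 mM, although that finding is not consistent across labs and needs a local titration.

But I am putting back Trk1, the cell's own high-affinity uptake system. Supporting growth on scarce potassium is its normal job. The usual selection suits it, and extra potassium could let partly impaired mutants pass as normal.

I'll keep 1 mM. I'll pregrow everything with 100 mM KCl, wash well to prevent carryover, and inoculate at OD 0.05. Each plate will carry unaltered TRK1 and empty vector, which will confirm the separation in my medium as part of the run. I'll compare growth rates, calculated as slopes of ln(blank-corrected OD) over time, against both. Matching wells at 100 mM will flag any strain that is simply unhealthy.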